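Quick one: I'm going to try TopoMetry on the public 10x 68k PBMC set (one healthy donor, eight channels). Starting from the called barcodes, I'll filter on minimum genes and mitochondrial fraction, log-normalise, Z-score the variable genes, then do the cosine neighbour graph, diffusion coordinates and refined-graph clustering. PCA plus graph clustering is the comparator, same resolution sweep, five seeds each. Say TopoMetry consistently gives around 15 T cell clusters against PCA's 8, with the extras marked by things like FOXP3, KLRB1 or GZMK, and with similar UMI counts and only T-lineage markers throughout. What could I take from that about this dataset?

Those markers make biological sense. FOXP3 points to regulatory T cells, KLRB1 to MAIT or Th17-like cells, and GZMK to effector-memory populations. All are expected in healthy blood, and their differences are subtle enough to be merged when the leading PCs mostly describe the major lineages. Getting the same separation over five seeds and a matched resolution sweep also makes a lucky run unlikely.

Since you aren't removing doublets, I'd ask whether they could be supplying the extra clusters. T cells paired with B cells or monocytes would bring along genes such as MS4A1 or LYZ, and you see only T-lineage markers. Pairs of T cells would pass that check, but should have noticeably higher UMI counts and look like blends of two other clusters. Your extras have ordinary counts and recognisable subset markers. At this loading, doublets are probably several percent of barcodes, with only some being T–T pairs, so they are an implausible source of seven such clusters.

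I'd annotate the extras using a few supporting genes each, such as IL2RA and CTLA4 alongside FOXP3, or SLC4A10 alongside KLRB1 for MAIT cells. Some boundaries will divide continuous states, so 15 isn't a literal count of cell types. You could reasonably say that this donor's T cells contain biologically meaningful substructure that TopoMetry resolves and your PCA workflow merges at the settings tested.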